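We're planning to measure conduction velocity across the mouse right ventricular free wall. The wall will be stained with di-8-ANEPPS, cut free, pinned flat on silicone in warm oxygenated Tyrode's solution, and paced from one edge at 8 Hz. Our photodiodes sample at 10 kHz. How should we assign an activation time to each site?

With a specimen that thin, I ask what else the detector can see, since anything adjoining gets included in the result. Bacteria in a lymph node's capsule, for example, pass for bacteria inside it once the whole node is ground up.

In intact mouse hearts paced from the left, the septum probably adds the slow second phase that makes right ventricular half-amplitude times about 2 ms late. There you would inspect the upstrokes and use their derivative to halve the error. But your wall lies on silicone with no septum behind it, so that slow phase is unlikely, and a glance at the raw upstrokes will show whether they rise in one sweep.

Use the ordinary 50% crossing. Normalise each upstroke from baseline to peak, interpolate its halfway time, and calculate velocity from distance against time along the direction of spread.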